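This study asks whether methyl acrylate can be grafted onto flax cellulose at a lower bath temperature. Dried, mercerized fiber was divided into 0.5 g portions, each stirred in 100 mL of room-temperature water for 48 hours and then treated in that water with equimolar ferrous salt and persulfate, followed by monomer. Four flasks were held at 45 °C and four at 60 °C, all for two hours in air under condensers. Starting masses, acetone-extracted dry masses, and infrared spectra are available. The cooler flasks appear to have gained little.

The analysis will be an ordinary comparison between two temperatures. Poor grafting can reflect inadequate swelling when dried cellulose is reacted straight after wetting. Here every portion spent two days in water and stayed wet, so a skipped soak cannot explain the low gains, and no additional soaking experiment is needed.

1. Confirm that a repeat acetone extraction leaves each dry mass unchanged, so that homopolymer is not counted.
2. For each flask, compute percent grafting as 100 × (final dry mass − initial dry mass) / initial dry mass.
3. Verify that mass gains are accompanied by growth of the band near 1735 cm⁻¹ relative to ungrafted mercerized flax.
4. Plot all eight values, treating the flask as the experimental unit.
5. Report the difference between the means with a Welch 95% confidence interval.

A clear deficit at 45 °C will be read as a temperature effect at this reaction time and initiator dose. Both groups had the same atmosphere and apparatus. If the deficit is confirmed, the working temperature will remain 60 °C.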